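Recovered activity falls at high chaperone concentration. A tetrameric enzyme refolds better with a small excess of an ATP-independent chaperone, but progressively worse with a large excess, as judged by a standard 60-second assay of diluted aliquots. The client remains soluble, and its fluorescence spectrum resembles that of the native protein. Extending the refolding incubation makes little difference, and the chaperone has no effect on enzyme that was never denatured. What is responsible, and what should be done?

Most likely, excess chaperone is holding nearly folded subunits and delaying tetramer assembly beyond your 60-second assay. Fluorescence can look native without assembly, and established tetramers bury the surfaces the chaperone binds. Waiting before dilution fails because released subunits are recaptured.

Record the assay with ample substrate until the slope stops rising, trying 30 to 60 minutes first. Look for a lag that lengthens with chaperone concentration. Calculate yield from each trace's steepest linear segment relative to native enzyme, and report the lag separately. If activation takes as long as refolding itself, late slopes may include new folding.

The lag may not explain the whole decline. If some remains, remove the chaperone through an affinity tag, or add a competing client such as casein, then follow activity for an hour or more. Recovery supports reversible sequestration. For promptly active enzyme, titrate the chaperone and work at the optimum.

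If nothing recovers, use size exclusion with SDS-PAGE of the fractions to distinguish stable chaperone complexes from soluble misassembled enzyme.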